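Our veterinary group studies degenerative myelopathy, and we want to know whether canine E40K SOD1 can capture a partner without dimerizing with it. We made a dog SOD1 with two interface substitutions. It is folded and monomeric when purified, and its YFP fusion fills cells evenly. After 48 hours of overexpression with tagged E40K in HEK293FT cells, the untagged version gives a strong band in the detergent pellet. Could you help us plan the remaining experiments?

First find out whether that band appears without E40K. Human F50E/G51E also folds nearly normally and looks diffuse as a fluorescent fusion, yet untagged it pellets about as much as the disease mutant A4V under your conditions. Your dog protein may differ, so measure it.

1. Replace E40K with empty vector, keeping the untagged partner's expression, cells, timing and detergent unchanged. Include canine wild type and human wild-type and A4V standards.
2. Divide pellet signal by supernatant signal for each. Use appearance in the pellet as your readout only if the partner alone is near wild type.
3. If it is high, try less plasmid or other substitutions, rechecking dimerization for new variants. Neither is a proven remedy.
4. If it stays high, compare ratios with and without E40K at 24 and 48 hours. Avoid subtracting a fixed background, because co-expression can alter both proteins' solubility.
5. Before claiming capture, treat cells expressing fluorescent fusions with 0.1% saponin for 30 minutes, fix them, and look for partner retained in E40K inclusions. Express each fusion alone and swap tags. A result that depends on the tag is inconclusive.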